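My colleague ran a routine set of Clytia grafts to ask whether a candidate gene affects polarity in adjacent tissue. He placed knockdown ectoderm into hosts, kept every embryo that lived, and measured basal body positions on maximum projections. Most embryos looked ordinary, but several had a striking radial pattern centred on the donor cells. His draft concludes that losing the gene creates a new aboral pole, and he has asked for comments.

The conclusion is premature, because a graft that integrates incompletely can produce this pole without any knockdown. Projections hide the telltale bulge.

He should hide the basal bodies and inspect actin in uncompressed embryos, including side views. Grafts showing protrusion, rosettes or smooth rims of elongated cells should be tallied by treatment and analysed separately. A pole that persists around flush, unflagged grafts and is absent from ample matched controls may be real. On the limited evidence available, however, core polarity knockdowns reverse aboral neighbours and leave oral and lateral ones alone.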